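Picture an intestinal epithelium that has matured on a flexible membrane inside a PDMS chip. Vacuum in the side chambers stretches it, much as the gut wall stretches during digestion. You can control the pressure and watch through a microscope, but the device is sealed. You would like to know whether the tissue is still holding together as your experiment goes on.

Watch how fast it comes back. How far it stretches depends almost entirely on the PDMS, but soft tissue can prolong recoil by roughly half. Release the vacuum abruptly, film, and fit the strain after any jump to ε(t) = ε_rest + A·exp(−t/τ_c). Then remove the cells with trypsin and repeat with the same pneumatics. The excess of the retardation time, τ_c, over that baseline tracks integrity and shrinks with damage. Findings differ among laboratories, so confirm the gap in your own device and compare it with junction images.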